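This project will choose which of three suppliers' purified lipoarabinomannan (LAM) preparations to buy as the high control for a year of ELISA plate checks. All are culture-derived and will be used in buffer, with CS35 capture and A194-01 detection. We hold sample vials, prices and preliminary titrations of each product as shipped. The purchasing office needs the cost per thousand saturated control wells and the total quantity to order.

Costs will be calculated after testing each product in deacylated form. Using the existing curves could overstate antigen needs roughly eight- to tenfold before processing losses, probably because ester groups obscure terminal arabinan epitopes. Differences in esterification could also alter the supplier ranking.

Each sample will receive 0.25 N NaOH for a provisional two hours at 37 °C, followed by neutralization and desalting. A parallel portion will receive premixed acid and base and identical cleanup. Carbohydrate measurements will establish concentrations and fractional recovery, R.

Both portions will be titrated in the sandwich format. Directly coated wells will be excluded because they penalize loss of the anchor's fatty acids, which antibody capture tolerates.

From each fitted curve we will take C95, the concentration giving 95% of the maximal response. Antigen required will equal C95 × well volume × number of wells ÷ R. Multiplying by unit price and adding processing costs will give the ranking.

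Evidence for the gain is narrow, so the order will rest on each product's measured shift and apply only to this antibody pair in buffer.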